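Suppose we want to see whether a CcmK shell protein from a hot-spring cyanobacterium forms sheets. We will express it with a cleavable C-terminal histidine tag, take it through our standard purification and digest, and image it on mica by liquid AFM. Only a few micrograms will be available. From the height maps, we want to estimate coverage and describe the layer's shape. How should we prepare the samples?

A height map records only protein that stays on the support. Coverage and shape therefore reflect contact with mica as well as contacts between proteins. Mica is negatively charged, so a cationic tag can serve as an anchor, which the routine digest would remove.

For Synechocystis CcmK1, the consequences are known. Tagged protein forms dished mosaics, while cleaved protein needs magnesium and roughly eightfold more material, and lies flat. Which shape is native is unsettled, and our homolog may behave differently.

It follows that our scarce sample should be tried tagged first, provided it is soluble and intact. Deposit 50–100 ng in 2 μL of 10 mM MES, 300 mM NaCl, pH 6.5, without magnesium. Wait 15–30 minutes and image unfixed.

It also follows that shape needs a control. Image both forms in that buffer at 60 and 500 ng, with and without 5 mM magnesium chloride. If both assemble and shape never varies, use either. If magnesium or load flattens tagged protein, call the shape condition-dependent. If both assemble under matched conditions but only tagged protein curves, report both shapes.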